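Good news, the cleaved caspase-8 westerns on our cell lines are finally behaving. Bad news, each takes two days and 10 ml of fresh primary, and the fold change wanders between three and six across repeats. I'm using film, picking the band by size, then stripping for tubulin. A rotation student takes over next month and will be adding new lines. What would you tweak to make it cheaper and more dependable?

I'd switch from film to a digital imager and replace stripping with a total protein stain before blocking. Film saturates easily and stripping removes protein unevenly, which probably explains much of your spread. Run a lysate dilution series once to find the linear range.

Cut the primary to 2 to 3 ml in a sealed pouch, or reuse it three or four times, refrigerated in BSA with 0.02% azide.

Freeze aliquots of one apoptotic lysate and run it on every gel. Express results relative to that, since dividing by a faint untreated band makes fold changes unstable.

Before the handover, confirm the band with caspase-8 knockout or knockdown. Have the student collect floating cells and check full-length caspase-8 in each new line, as some barely express it.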